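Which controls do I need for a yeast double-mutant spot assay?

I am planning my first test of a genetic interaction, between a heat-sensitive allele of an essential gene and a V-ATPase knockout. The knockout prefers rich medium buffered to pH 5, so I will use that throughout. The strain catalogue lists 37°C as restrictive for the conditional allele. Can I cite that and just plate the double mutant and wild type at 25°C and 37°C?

You need both single mutants on the same plates, because the catalogue temperature might not hold on your medium. The alleles glc7-12 and rsp5-1 both affect essential genes, yet both allow growth at 37°C on rich medium buffered to pH 5. Combine either with vma2Δ and growth there is very poor. With your layout, you would blame that on heat sensitivity and miss a real interaction. I can't predict whether your allele will be rescued as well, so find that out first.

1. Pour unbuffered YEPD and YEPD buffered to pH 5 with 50 mM potassium succinate and potassium phosphate. If your experiment uses another buffer, test that one.

2. Spot ten-fold dilutions of your conditional mutant and matching wild type on both media. Incubate at 25°C and 37°C for at least three days.

3. Compare the plates. A mutant that grows at 37°C only with buffer is being suppressed by the medium, so don't discard it as a revertant. This is good news, since a growing single mutant lets you see an additional defect. If it fails on both media, failure of the double mutant at 37°C will tell you nothing about an interaction.

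4. Recover several independent double-mutant spores at 25°C.

5. Spot them beside wild type and both single mutants on pH 5 plates at both temperatures. Compare within each plate, remembering that a suppressed mutant can still lag behind wild type.

6. If your argument needs the protein to be inactive, measure its function directly and shift the controls at the same time. For example, two hours at 37°C blocks Pma1 ubiquitination and internalization in glc7-12 vma2Δ despite the pH 5 medium.

Start the two-medium comparison now, and lay out your main assay with all four genotypes.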